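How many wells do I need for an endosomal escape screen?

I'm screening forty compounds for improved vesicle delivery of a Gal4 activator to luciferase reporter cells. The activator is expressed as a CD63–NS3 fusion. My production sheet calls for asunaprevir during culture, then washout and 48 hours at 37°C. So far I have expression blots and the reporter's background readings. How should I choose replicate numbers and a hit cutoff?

Change your production sheet first, because both numbers depend on having releasable activator. Vesicles made under asunaprevir carry cargo that is nearly all still bound to CD63, and your warm step won't liberate it. Even a good escape compound could then score as inactive, however many wells you use.

Simply grow the producers with no inhibitor. The protease looks slow enough that some fusion gets packaged first and cleaved afterwards. Take the medium at 48 hours, isolate at 4°C and freeze aliquots, since what is free at isolation is all you will get.

That advice rests on Cre blots from one cell line, so verify it. Beside a small 3 µM asunaprevir control, look for a band about 60 kDa below the fusion that resists proteinase K until you add detergent.

Then pilot that lot with vehicle and with around 50 µM chloroquine as a candidate positive control, checking viability. Use the observed separation and scatter to choose replicates. A reasonable starting cutoff is three standard deviations above the mean for vesicles plus vehicle.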